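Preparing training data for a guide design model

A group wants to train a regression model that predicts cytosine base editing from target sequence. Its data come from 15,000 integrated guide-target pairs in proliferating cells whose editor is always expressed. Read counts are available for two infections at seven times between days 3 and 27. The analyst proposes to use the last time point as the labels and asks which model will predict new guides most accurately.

Settle the labels before comparing models. Permanent edits can become rarer in a growing pool after about three weeks, while replicates diverge despite high coverage. A model trained on such labels inherits low, noisy values.

Plot mean editing at positions 4–8 over time, and correlate replicates and successive days. Choose consecutive harvests that agree and lie near the maximum. Expect roughly days 10–17, but follow the plots, as that expectation comes from one cell line. For each guide and position, divide summed edited reads by summed total reads within each infection. Confirm that the infections agree, merge them, and then train.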